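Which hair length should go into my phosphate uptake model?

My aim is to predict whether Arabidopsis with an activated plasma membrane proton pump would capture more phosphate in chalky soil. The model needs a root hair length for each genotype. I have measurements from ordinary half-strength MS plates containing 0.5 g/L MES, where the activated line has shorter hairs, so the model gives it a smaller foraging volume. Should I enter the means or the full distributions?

Either could give you a prediction with the wrong sign. On those plates, an activated line releases enough acid to lower the surrounding pH and shorten its own hairs. With the pH held steadier, its hairs can be longer than wild type's. Chalky soil strongly resists acidification, so you may be building a property of your agar into the model.

Remeasure that input first. Grow both genotypes simultaneously on your ordinary plates and on plates with 10 mM MES (1.95 g anhydrous MES per litre). Set both to pH 5.7 with KOH and ideally balance the potassium. At about three days, measure a few hundred hairs per group. Using seedling or plate means, test whether the genotype difference depends on buffer strength.

If the deficit goes away or changes sign, stop treating short hairs as a fixed trait of the line. Run the model with each set of lengths and report whether the predicted winner changes. Only then consider means versus distributions.

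Buffered agar is still far from chalky soil in pH and nutrients, so check hair lengths in that soil before relying on the forecast.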